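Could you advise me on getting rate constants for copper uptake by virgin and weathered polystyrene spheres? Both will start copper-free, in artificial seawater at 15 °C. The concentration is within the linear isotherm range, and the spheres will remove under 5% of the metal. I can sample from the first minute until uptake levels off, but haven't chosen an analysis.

Site saturation would be most people's concern, but your linear isotherm disposes of it. The risk lies in deciding beforehand what form the answer must have, since a fit hides a mistaken form by shifting its other numbers. Memory researchers who preset how many spots attract remembered dots end up merging and misplacing the real regions.

Your clean spheres will tempt you to preset a single exponential from zero. Yet early diffusion into the polymer can supply half the uptake. That fit would raise k to cover it, up to roughly tenfold and unequally for your two materials, possibly reversing their order.

Sample densely at first, and fit an exponential with a free intercept, excluding (0,0). Use those estimates to start the transient model, integrating from q(0) = 0:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Here qe is equilibrium uptake, r0 the initial rate and τ the transient's relaxation time. Keep all four parameters positive, try several starting τ values, and prefer this model if it consistently removes systematic early misfit.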